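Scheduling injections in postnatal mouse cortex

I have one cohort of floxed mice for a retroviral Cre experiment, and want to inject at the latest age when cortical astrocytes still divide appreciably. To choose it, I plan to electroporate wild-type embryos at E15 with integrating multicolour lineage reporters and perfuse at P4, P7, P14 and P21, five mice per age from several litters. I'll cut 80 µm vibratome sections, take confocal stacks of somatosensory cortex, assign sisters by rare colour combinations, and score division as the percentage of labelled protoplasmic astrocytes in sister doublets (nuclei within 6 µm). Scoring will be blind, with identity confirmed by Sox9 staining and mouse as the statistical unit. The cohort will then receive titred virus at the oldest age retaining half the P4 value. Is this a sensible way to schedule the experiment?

Two timescales have to match for this schedule to work: how long the scored sign of division lasts, and how long the virus remains able to act. A conventional retrovirus needs mitosis to reach the chromosomes and loses activity within hours, so it captures cells dividing within roughly a day of injection. A sister doublet lasts until its nuclei move apart. That could take days or weeks, and some astrocyte pairs may remain apposed indefinitely.

Doublets therefore record past divisions as well as recent ones. Local astrocyte proliferation is strongest in the first postnatal week and falls steeply during the second. As a rough illustration, if 20% of cells were in doublets at P4, and later divisions and separations left 12% at P21, the rule would select P21 even if division had ceased a week earlier. Cortical growth may separate some pairs, but there is no reason for separation to keep pace with the decline in mitosis. The likely error is a late injection that transduces few astrocytes and spends the only cohort. Titring cannot compensate for an absence of dividing targets.

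Other concerns carry less weight. Integrating reporters avoid dilution through repeated division, and rare colours combined with close spacing make chance pairings uncommon. An 80 µm section is thick relative to a 6 µm separation, so only a small and similar share of pairs will be cut at each age. Sox9 and morphology adequately establish identity. None of these safeguards, however, reveals when a pair was born.

The doublet rule carries a high risk of choosing too late an age, and that judgement is fairly secure even though the size of the delay is unknown. The one change needed is to give EdU about two hours before each perfusion and use the EdU-positive fraction of Sox9-positive cortical astrocytes as the measure of division. The cohort should then be injected at the oldest age retaining half that P4 value.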